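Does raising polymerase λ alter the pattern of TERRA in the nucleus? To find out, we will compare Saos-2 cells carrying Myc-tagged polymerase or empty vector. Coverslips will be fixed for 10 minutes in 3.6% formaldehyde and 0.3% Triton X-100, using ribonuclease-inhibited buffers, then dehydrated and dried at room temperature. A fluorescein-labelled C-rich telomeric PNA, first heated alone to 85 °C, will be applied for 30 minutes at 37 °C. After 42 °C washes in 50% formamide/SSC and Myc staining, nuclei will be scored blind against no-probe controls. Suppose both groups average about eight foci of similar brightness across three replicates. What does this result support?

My first question is what this probe can reach, since it matches the G-rich DNA strand as well as TERRA. Only the probe is heated, and the cells see no acid or alkali. Room-temperature drying and hybridisation at 37 °C should leave fixed duplex DNA largely closed. The formamide washes come after hybridisation, and at 42 °C they should mainly remove loosely bound probe.

Saos-2 cells do maintain telomeres by recombination and carry some single-stranded G-rich DNA, which a no-probe control cannot reveal. However, they are also rich in TERRA. To conceal a real change, DNA would have to supply much of the signal or shift in the opposite direction by a matching amount. I expect a minority contribution, and an RNase-treated coverslip would confirm that.

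Next I consider whether handling could erase a difference. Triton in the fixative may release some soluble RNA, but simultaneous crosslinking should retain the chromatin-associated material that forms foci. The buffers limit degradation, and PNA–RNA hybrids should withstand the washes and antibody staining. Fluorescein can bleach, but eight scorable foci in both groups suggests that useful signal survives. The Myc stain also lets me check that the scored cells express the polymerase.

I would take this as support that raising polymerase λ does not appreciably change the number or brightness of nuclear TERRA foci in Saos-2 cells under these conditions. That conclusion covers the focal pattern, since total TERRA, the diffuse pool and the position of foci relative to telomeres were not measured.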